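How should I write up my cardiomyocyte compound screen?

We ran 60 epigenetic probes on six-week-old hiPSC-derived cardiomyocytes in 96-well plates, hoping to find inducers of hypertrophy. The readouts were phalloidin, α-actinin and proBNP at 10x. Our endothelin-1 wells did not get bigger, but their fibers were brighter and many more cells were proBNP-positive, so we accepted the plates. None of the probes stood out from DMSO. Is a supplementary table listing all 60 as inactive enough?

Not yet, because that label needs expression data for all 60. Your endothelin-1 wells are plausible: these cells often brighten without spreading. But endothelin-1 can induce NPPB roughly twentyfold, and a probe giving a fewfold increase may be invisible to all three stains.

Check your RNA yield per well, then redose at nontoxic concentrations for 24 hours without serum and run qPCR for NPPA and NPPB. You need both, as weak agonists sometimes affect only one. Keep DMSO and endothelin-1, and add bryostatin-1 at 10 nM to show that you can catch a middling response.

Take ΔCq as target Cq minus the ACTB and 18S average. Relative expression is then 2^−(ΔCq probe − ΔCq DMSO). Your n is the number of differentiations, preferably four or five.

List a probe as inactive if both controls succeed and both upper confidence limits fall short of your hit line. You can start at 1.5-fold, but that is unvalidated, so adjust it to DMSO variability. Rerun close calls.

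This behavior is not well mapped across lines. Staining your bryostatin-1 wells will show what your own imaging can detect.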